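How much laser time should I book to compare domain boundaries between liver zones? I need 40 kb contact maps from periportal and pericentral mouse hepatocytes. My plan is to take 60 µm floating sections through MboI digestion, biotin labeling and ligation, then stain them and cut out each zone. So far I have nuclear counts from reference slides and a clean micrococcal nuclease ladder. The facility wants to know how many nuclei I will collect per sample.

Budget for about 3,000 nuclear profiles per zone per animal, but cut your sections at 8–10 µm first. At 60 µm, expect poor MboI digestion. Uncut DNA provides no ends for ligation, so collecting more of it is unlikely to rescue your boundary calls. The ladder only supports your fixation, as micrococcal nuclease can digest tissue that is too thick for MboI.

Thin liver sections hold together if the blocks get 4 h in 1% paraformaldehyde at 17°C. After lysis, give them a full hour in 1.2% SDS at 65°C, then 15 min in 1% Triton X-100 at 37°C.

Before booking, check that MboI produces a shortened smear and that ligation brings back a sharp band of large DNA. The thickness limit is based on a single fixation and restriction enzyme, so include a few thicknesses if your conditions differ.

For the count, 40 kb needs roughly 1,500 diploid equivalents. Thin sections contain partial nuclei, so double that to get profiles. At 6 pg per equivalent, you should recover about 9 ng per sample.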